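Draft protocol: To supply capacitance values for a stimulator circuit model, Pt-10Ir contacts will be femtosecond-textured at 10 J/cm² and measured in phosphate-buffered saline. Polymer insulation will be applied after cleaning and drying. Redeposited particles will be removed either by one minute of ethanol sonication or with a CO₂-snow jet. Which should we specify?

Comments: Solvent attack on the insulation is no concern, since the polymer goes on later. However, the surface being scoured is also the one being measured, and cleaning seldom stops at its target. Bacteria treated with the chelator EDTA to admit a probe can stop binding it, possibly because the binding layer comes away. Your vulnerable layer is the fine relief, and losing it would give the model an unnecessarily low capacitance.

That minute of sonication can break away 5–10 µm of texture at a time, cutting capacitance and charge storage though the contact looks whole. Snow stabilizes it comparably, removes pieces only up to 2–4 µm, and usually costs less performance.

1. Specify snow, aimed about 30° to the stage.
2. Image identical sites before and after spraying to find the mildest effective setting.
3. Confirm stability over 45 voltammetry cycles on three cleaned contacts, against three uncleaned ones.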